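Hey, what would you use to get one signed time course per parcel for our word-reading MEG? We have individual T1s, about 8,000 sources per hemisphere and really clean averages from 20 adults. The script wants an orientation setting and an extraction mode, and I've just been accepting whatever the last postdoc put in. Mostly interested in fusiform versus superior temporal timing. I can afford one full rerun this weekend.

I'd use a loose orientation of 0.2, keep the component normal to the cortex, and extract with mean_flip. That preserves the sign, tolerates small anatomical errors and stops opposite sulcal walls from cancelling. Assuming MNE-Python:

1. Build the inverse with loose=0.2, depth=0.8 and use_cps=True.
2. Apply it with method="dSPM", lambda2=1/9 and pick_ori="normal". Leaving pick_ori at its default gives unsigned magnitudes.
3. Choose compact labels before looking at the timing. The standard fusiform and superior temporal parcels are long enough to mix different responses, so split each into about three along its length.
4. Extract with mode="mean_flip", using the same inverse for all conditions.

Save the source estimates, since trying other labels or modes then takes minutes. The main alternative is pca_flip, which helps when a folded parcel still cancels, though its weights can differ between conditions. Avoid plain mean with signed data.

Run one participant before launching all 20. Expect a left fusiform response around 150 to 200 ms and a broader superior temporal one around 250 to 450 ms. Identical or mirrored waveforms suggest leakage.

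A parcel's overall sign can differ between people, so align polarities using the all-condition average before group averaging. Compare latencies within participants, preferably with peak or 50% area latency, because threshold onsets make the stronger region look earlier.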